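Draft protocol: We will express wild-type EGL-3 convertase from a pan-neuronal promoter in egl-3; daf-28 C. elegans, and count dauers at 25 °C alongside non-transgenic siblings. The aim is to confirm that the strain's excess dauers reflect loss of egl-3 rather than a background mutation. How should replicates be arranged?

Comments: A secretory enzyme is being supplied from one tissue, and might act beyond it. Convertases can sometimes rescue from tissues with no detectable substrate, possibly after release. Labs' results are mixed, so any claim about location needs checking with several tissues and tissue-specific removal.

This protocol, however, asks only which gene is responsible. Rescue by EGL-3 supports the same answer wherever the enzyme meets its substrates, so one promoter will do.

1. Establish three independent lines.
2. Synchronize each by a timed egg lay, on three separate days.
3. Score about 100 transgenic animals and 100 siblings per line each time, with daf-28 animals as the baseline.
4. Compare dauer frequencies within each line, treating days as replicates.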